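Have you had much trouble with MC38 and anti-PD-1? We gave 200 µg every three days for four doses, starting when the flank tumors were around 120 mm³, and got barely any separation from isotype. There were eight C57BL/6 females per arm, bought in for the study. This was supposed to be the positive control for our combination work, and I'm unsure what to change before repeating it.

MC38 responses vary between labs, but your late start is the likeliest problem. The dose is standard, so keep it and randomize at 50 to 80 mm³, usually around day six to eight after 500,000 cells.

Next I'd suspect the cells, since sublines differ in sensitivity. Thaw an early, mycoplasma-negative vial, ideally from a lab seeing responses. Check the antibody's clone and storage too (RMP1-14 is the usual choice). Vendor microbiota can matter, but I'd change supplier last.

Plot individual curves, because means can hide a couple of responders. Then pilot early versus late treatment against isotype, with ten per arm. If early dosing fails too, change the cell stock and antibody lot. Aim for partial inhibition, which leaves room to show a combination benefit.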